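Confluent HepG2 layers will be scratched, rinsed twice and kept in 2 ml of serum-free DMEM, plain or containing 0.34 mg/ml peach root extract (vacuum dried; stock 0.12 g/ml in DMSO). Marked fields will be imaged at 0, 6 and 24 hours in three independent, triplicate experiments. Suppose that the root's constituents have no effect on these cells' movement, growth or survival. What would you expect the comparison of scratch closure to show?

With the root's constituents inactive, the remaining difference is the DMSO, which the plain medium lacks. Could it slow these serum-starved cells? Diluting 120 mg/ml to 0.34 mg/ml is about 350-fold, giving roughly 0.28% DMSO, or 5.7 µl per well. HepG2 cells generally tolerate that well for 24 hours, even without serum, and appreciable effects become a concern nearer 1% and above. Matching the solvent in the control is good practice, but it is unlikely to alter this result.

Both groups should close slowly and incompletely, with little change at 6 hours and modest narrowing by 24. Expect essentially the same closure with and without extract, within experimental scatter.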